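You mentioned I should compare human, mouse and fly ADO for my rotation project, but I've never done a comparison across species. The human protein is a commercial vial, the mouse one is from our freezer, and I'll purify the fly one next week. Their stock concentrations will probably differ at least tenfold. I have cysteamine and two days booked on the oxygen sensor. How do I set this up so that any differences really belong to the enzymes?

Exchange all three into one buffer with spin desalting columns and dilute them to the same concentration, so that unequal volumes of glycerol or salt can't masquerade as species differences. Concentrated glycerol can speed cysteamine oxidation by mouse ADO severalfold, while stabilizers such as sucrose and BSA can inhibit it. Human and fly ADO may respond differently, so keep additives low as well as equal. If the commercial sample is too scarce, match its additives in every reaction. Measure protein concentration, purity and iron yourself, and report rates per iron.

On day one, calibrate in air-saturated 50 mM HEPES, pH 7.5, at 25 °C. Try 1 µM enzyme with 10 mM fresh cysteamine, and check that doubling enzyme doubles the rate.

On day two, run six concentrations from about 0.5 to 30 mM in duplicate, alternating enzymes and subtracting enzyme-free backgrounds. Repeat your first reaction last to catch drift.

Compare apparent kcat and KM, treating differences under twofold as provisional until a second preparation agrees.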